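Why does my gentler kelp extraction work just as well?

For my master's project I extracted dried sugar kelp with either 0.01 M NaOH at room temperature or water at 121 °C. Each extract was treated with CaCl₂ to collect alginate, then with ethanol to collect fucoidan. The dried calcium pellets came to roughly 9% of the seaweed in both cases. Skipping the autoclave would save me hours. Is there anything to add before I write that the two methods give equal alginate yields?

Yes, you need the sugar composition, since equally heavy pellets can contain very different amounts of alginate. Very dilute alkali leaves most alginate in the cell wall, yet the extract still gives a calcium pellet, sometimes richer in fucose than in mannuronic acid. Weighing it can inflate the yield several times over, perhaps ten times or more. That range is poorly established, so measure your own. The hot-water pellet needs checking too, even if it proves low in fucose.

Take weighed, dry portions of kelp, residues and all washed precipitates. Give them an hour in 72% sulfuric acid at 30 °C and another in 4% at 121 °C, with reference alginate alongside to estimate recovery. Quantify both alginate uronic acids, fucose and glucose by anion-exchange chromatography, and ash separate portions.

Yield (%) = 100 × precipitate mass × 0.907 × (recovery-corrected mannuronic + guluronic mass fractions) ÷ dry kelp mass.

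Apply this to your "fucoidan" as well, since it may contain alginate that stayed dissolved. Confirm that each sugar's precipitated mass does not exceed its mass in the kelp minus that in the residue. Then compare the methods.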